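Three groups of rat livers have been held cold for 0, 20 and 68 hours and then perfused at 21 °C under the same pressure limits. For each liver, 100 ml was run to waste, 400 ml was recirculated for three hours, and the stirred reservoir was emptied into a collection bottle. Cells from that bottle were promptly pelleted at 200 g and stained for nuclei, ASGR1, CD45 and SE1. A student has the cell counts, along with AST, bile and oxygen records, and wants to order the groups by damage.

Most people would calculate the percentage of hepatocytes in each bottle and call the highest group the most injured. To see whether that works, consider how the bottle fills.

Let h(t) be the rate at which intact hepatocytes leave the liver, and let n(t) be the rate for all nucleated cells. Ignoring losses in the circuit, fluid collected between times a and b contains H hepatocytes and N nucleated cells, where H and N are the integrals of those rates over the interval. The measured share is therefore S = 100 × H / N, and it reflects only what was released between a and b.

Trouble arises when that interval covers just the first effluent. Severely cold-injured livers yield their intact hepatocytes later, so they can score below moderately injured ones. Here, however, the bottle holds the mixed product of three hours of recirculation. The later release is already included in H, and the straightforward calculation is appropriate.

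1. Gate whole nucleated cells to obtain N, leaving out fragments so that each event represents a cell.
2. Within that gate, count ASGR1-positive cells lacking CD45 and SE1. These presumed hepatocytes give H.
3. Compute S for each liver, then find the mean and spread for each group.
4. Scale H and N to the whole bottle and report both, because a shrinking denominator also raises S.
5. Order the groups by S, reading a larger share as greater injury.
6. Check that S increases with AST and decreases with bile output and oxygen uptake, since the evidence for this measure is still sparse.

The student can use the existing counts without correction or further sampling. The result ranks the groups, although it cannot establish whether any single liver would survive transplantation.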